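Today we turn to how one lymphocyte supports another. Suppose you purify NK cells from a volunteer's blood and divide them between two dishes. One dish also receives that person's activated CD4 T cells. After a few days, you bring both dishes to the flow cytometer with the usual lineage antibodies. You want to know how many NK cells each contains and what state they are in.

Dye the NK cells before they go into either dish, and identify them afterwards by that dye and their own markers. Why not simply take CD3-negative cells? Because NK cells can collect CD3 from the T cells they touch, and can look weakly CD4-positive as well. Reject them, and you may lose a third or so, probably including the very cells that were helped. So among live, single, dyed cells, keep the dim ones, and exclude only those whose CD3 or CD4 is as bright as on their T cell neighbours.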